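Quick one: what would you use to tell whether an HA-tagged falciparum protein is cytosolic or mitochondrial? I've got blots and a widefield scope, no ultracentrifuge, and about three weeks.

I'd use anti-HA immunofluorescence with MitoTracker. Widefield is enough to distinguish the branched mitochondrion of late trophozoites and early schizonts from diffuse cytosol.

Label live cultures with 50 to 100 nM MitoTracker Red CMXRos for 20 to 30 minutes at 37°C. Wash, then fix for 30 minutes in 4% paraformaldehyde with 0.0075% glutaraldehyde. Permeabilise in 0.1% Triton X-100 for 10 minutes, block in 3% BSA, and stain with rat anti-HA 3F10 at about 1:200, a green secondary and DAPI. Take z-stacks of 30 or more parasites in each of three experiments. Include the untagged parent and a MitoTracker-only sample, since bleed-through can fake colocalisation.

If the signal is weak or looks mixed, add digitonin fractionation, which needs only a microfuge. Treat saponin-freed parasites with a range of about 0.01 to 0.5% digitonin for 10 minutes on ice, spin at 15,000 g for 10 minutes, and blot equal cell equivalents of supernatant and pellet. A cytosolic protein leaves with aldolase, while a matrix protein follows mitochondrial HSP60. Staying in the pellet alone doesn't prove it is mitochondrial, as other organelles remain there too.

Alternatively, release cytosol from synchronised trophozoites (30 to 34 hours, normal-sodium medium) with KAE609 for 2 hours, then 0.05% saponin from a lot checked for drug-dependent aldolase release. Compare 0, 100 nM and 1 µM, judging by the highest, since lower doses may leave a cytosolic protein behind even after aldolase goes.

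Order any marker antibodies today, image in week one, fractionate in week two, and keep week three for repeats. Check your construct first, because an N-terminal tag can block mitochondrial import.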